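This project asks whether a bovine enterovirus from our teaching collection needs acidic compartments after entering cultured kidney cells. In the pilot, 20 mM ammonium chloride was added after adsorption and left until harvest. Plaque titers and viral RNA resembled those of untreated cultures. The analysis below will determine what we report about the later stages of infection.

The primary analysis will compare drug start times. The pilot cannot settle the question, because a dose tolerated from the outset can sharply reduce titer, RNA and capsids when first given during exponential growth. How often this happens is unknown.

We will locate the exponential rise on a synchronized, single-cycle growth curve. Separate cultures will receive drug after adsorption, before the rise, at its midpoint, at its end and on the plateau. Additions around the rise will be less than a sixth of a cycle apart. Controls will receive matching medium changes, and all cultures will be harvested together.

For each start, we will calculate log10(treated/control) for titer and RNA. Samples taken at addition will distinguish halted accumulation from loss.

Stronger inhibition after a later start will be reported as a drug-sensitive window. Attributing it to pH will require vesicle pH measurements and agreement with bafilomycin. We will call acidification dispensable only if every start leaves yield unchanged despite verified neutralization.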